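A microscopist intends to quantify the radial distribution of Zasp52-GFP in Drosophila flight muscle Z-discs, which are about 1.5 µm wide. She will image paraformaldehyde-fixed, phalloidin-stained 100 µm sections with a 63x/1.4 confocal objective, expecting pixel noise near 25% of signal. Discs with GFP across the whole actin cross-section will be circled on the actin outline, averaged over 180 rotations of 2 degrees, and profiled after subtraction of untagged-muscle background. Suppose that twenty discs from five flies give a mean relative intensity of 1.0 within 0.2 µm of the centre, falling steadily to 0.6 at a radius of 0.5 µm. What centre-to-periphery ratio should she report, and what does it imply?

Let's follow a Zasp52-GFP molecule. It is built into the disc in the living fly, carrying its own label, and is then crosslinked in place. No antibody has to reach it through the dense lattice. Fixation may dim GFP, but to create this profile it would have to dim or extract about 40% more at the periphery than at the centre. Formaldehyde diffuses across a micrometre far faster than it reacts, so such uneven treatment is unlikely.

Next we follow its light. Blur makes even a uniform disc fade at the edge, so could that explain 0.6? The disc radius is about 0.75 µm, which puts our outer reading 0.25 µm inside the boundary. With lateral resolution of roughly 0.25 µm, corresponding to a Gaussian sigma near 0.1 µm, a uniform disc would lose only a few percent there. Even doubling the blur through aberration at depth would cost only roughly 10 to 15%. Requiring GFP across the whole actin cross-section also guards against discs that are only partly in the optical section.

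Finally, we look at the averaging. Rotation leaves the central pixel almost unaveraged, so 25% noise could produce a convincing spot or hole in a single disc. But we are using a region of 0.2 µm radius across twenty discs, which reduces that noise to a few percent. The circles are also placed on actin, so bright GFP pixels aren't being selected as centres.

She should report a centre-to-periphery ratio of 1.0/0.6, or about 1.7, specifying the central 0.2 µm and the 0.5 µm radius, with uncertainty calculated across the five flies. It implies a real radial gradient, with Zasp52-GFP more concentrated in the core and about 40% lower at 0.5 µm. That describes the tagged isoforms on average, without establishing how the gradient forms.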